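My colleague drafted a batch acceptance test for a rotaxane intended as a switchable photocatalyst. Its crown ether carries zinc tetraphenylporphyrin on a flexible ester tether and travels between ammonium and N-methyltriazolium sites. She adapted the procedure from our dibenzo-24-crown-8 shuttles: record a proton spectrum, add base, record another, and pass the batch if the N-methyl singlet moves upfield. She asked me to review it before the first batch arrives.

This criterion would probably reject good material. With the porphyrin attached, the expected methyl change should read "downfield by roughly 0.6 ppm."

The borrowed procedure assumes that the triazolium sits exposed until the crown arrives. In this catalyst, electrostatics and π-stacking probably fold the protonated dication so that the porphyrin already shields that site. Base moves the ring and loosens the fold, costing the methyl more shielding than the crown supplies.

Base acceptance on three other signals. The triazolium C–H should rise by about 1.5 ppm, its adjacent CH₂ should rise by about 0.7 ppm, and the CH₂ groups flanking the ammonium should fall by about 1.2 ppm. If these agree, the batch switches.

Avoid a tight tolerance on the methyl value, because the evidence covers a narrow family of compounds and the mechanism is largely inferred from calculations. When validating the test, switch a porphyrin-free analogue in the same solvent and confirm that its methyl goes upfield. Measure catalytic activity separately in both states, since folding can also change which one is active.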